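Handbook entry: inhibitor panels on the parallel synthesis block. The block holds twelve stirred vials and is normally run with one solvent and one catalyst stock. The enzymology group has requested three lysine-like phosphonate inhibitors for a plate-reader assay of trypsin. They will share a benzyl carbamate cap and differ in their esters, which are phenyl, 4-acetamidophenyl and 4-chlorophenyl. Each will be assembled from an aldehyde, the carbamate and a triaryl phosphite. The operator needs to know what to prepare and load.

1. Choose 5-azidopentanal as the shared aldehyde, because this choice governs the whole panel. Mono-Boc aminopentanal cyclises, and its double Boc counterpart condenses in 5% yield at best. The azide should give roughly 60–70%.
2. Prepare it off the block. Heat 5-bromopentan-1-ol with aqueous sodium azide (80 °C, 18 hours), extract into ether, wash, then oxidise with Dess-Martin periodinane in dichloromethane (0 °C to room temperature, 4 hours). The wash must remove inorganic azide before it can meet dichloromethane, acid or copper. Small organic azides can explode, so keep batches small, shielded and undistilled.
3. Load vials individually, since conditions may not transfer between phosphites. Pair triphenyl phosphite with catalytic copper(II) triflate in dichloromethane, and the acetamidophenyl phosphite with boron trifluoride etherate in acetonitrile. Stir for 16 hours at room temperature.
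4. Give spare positions to a chlorophenyl screen, because that ester is an extrapolation.
5. Unmask each isolated product with polymer-supported triphenylphosphine in THF for about 72 hours, including water to hydrolyse the iminophosphorane. Filtration removes the reagent.
6. Check azide loss by infrared and ester survival by NMR and mass spectrometry. Precedent is limited, so pilot one vial first.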